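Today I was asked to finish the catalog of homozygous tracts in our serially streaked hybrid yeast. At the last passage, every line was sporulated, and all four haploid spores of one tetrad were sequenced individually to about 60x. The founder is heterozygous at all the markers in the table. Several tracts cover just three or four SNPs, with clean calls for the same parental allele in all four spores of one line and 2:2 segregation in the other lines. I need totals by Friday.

The natural first move is to count each run of markers fixed for one parent, small ones included. Is there any reason not to here?

I would hesitate if these runs had been called from diploid reads. In that setting, a shared alignment error can hide one allele at neighboring heterozygous sites, and I would want ten SNPs or independent confirmation. But my genotypes come from complete tetrads, with each haploid read separately. There was no heterozygous call to get wrong in those samples. Had the line retained both alleles, I would expect 2:2, or occasionally 3:1. These tracts are 4:0, which is already the confirmation I would have requested, and the other lines show that both alleles are readable.

I'll go ahead with the ordinary count. I'll group consecutive 4:0 markers from the same parent, make the routine depth check for deletions, and record boundaries and totals for each line. The three- and four-SNP tracts go in with the rest, and no further sequencing is needed.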